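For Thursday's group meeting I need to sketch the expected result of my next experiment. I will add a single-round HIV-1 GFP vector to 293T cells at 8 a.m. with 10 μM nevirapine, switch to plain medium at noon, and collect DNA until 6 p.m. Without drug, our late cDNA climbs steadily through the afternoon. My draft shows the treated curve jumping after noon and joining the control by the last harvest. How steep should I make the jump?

Replace the jump with a line that stays flat or creeps upward for the first few hours, more gently than the control's initial climb. Draw late cDNA as more suppressed than early cDNA, and leave a gap at 6 p.m.

A jump would require the stalled particles to stay competent and the inhibition to end at noon. Neither is assured. Synthesis runs at roughly 1/(1 + C/K) of normal, where C is the remaining drug and K is about 0.1 μM, so a hundredth of your dose would halve it. Particles also decay while waiting, and even allowing for that can leave a prediction too high. The actual cause is unsettled and the evidence is narrow, so label the sketch provisional.

To test it, add wells that keep the drug throughout, and change the medium in every well at noon. Harvest then, hourly and on the following day, which helps distinguish delay from permanent loss. Divide all values by one untreated reference, and compare the slope after noon with the control's initial slope.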